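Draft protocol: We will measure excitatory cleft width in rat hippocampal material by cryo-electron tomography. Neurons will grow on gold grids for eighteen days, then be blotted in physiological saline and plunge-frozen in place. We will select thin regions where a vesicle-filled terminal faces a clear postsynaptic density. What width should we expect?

Comments: Selecting junctions by their healthy appearance can mislead when preparation has torn them loose, since attachment doesn't guarantee the original separation. Synaptosomes left with an open postsynaptic patch can show a convincing density across a 40 nm cleft, about 30% wider than the intact one.

That problem requires isolation to break the postsynaptic cell. These neurons are frozen where they grew, with both partners whole, so the usual selection is sound.

1. Collect tomograms as drafted.
2. Measure perpendicular to the membranes and state your landmarks, as bilayer centers give 4–5 nm more than facing surfaces.
3. Expect roughly 30 nm, depending on those landmarks, and report it as the intact width in culture.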